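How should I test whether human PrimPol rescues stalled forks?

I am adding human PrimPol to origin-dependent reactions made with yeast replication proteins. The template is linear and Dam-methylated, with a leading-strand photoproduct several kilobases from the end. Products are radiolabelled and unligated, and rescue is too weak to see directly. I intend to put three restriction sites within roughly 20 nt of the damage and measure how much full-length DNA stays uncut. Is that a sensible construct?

Spread those sites out. Lagging-strand daughters can stay uncut at around 20 nt, so your readout could include molecules that never restarted. With yeast proteins, re-priming gaps can reach past 85 nt, and additional cuts out to there remove nearly all that background. Try three different enzymes at about 20, 45 and 85 nt.

Cut near the origin, electroelute the full-length products, and compare DpnI plus the innermost enzyme, the inner two, and all three. Put each through native and then denaturing electrophoresis. In the surviving band, look for a stalled strand (origin cut to lesion) and a restart strand (lesion to end, minus the gap), designed to differ in size. Keep the tightest window that retains both without Okazaki fragments. Don't rely on a downstream duplex check, which lagging daughters also pass. Both strands should disappear if you remove the lesion or a required firing factor.

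Those distances are qualitative and come from one system. PrimPol may prime closer, so calibrate with and without it. Very short gaps are invisible here, meaning that any signal is a minimum and a blank doesn't exclude rescue.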